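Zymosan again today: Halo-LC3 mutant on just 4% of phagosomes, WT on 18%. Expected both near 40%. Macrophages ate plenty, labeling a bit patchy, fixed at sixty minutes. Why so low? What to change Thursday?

My best bet is that sixty minutes missed the peak. LC3 recruitment is transient, and continuous uptake leaves you counting many older phagosomes that have already lost it. Patchy Halo labeling probably lowers both scores further. The mutant may also have a real defect, but get WT working before judging that.

On Thursday, synchronize uptake by spinning about five particles per cell onto the macrophages at 300 g for two minutes. Give them ten minutes at 37°C, wash, and fix at 15, 30, 45 and 60 minutes after the spin. Label beforehand with a fresh ligand aliquot, around 200 nM for 30 minutes, premixed in medium, then wash well. Fix in 4% PFA and score internalized particles only in cells with comparable Halo brightness.

Stain a parallel WT coverslip and untransduced cells for LC3, or try a spare from today. Antibody rings without Halo rings point to labeling or reporter expression, while an early peak in both points to timing. If both stay low throughout, try fresh, serum opsonized zymosan and a fresh batch of cells. A well with 10 µM DPI should lose the rings, confirming that they depend on the oxidase.

If WT recovers to around 40% and the mutant stays low at matched expression, treat that as a likely phenotype.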